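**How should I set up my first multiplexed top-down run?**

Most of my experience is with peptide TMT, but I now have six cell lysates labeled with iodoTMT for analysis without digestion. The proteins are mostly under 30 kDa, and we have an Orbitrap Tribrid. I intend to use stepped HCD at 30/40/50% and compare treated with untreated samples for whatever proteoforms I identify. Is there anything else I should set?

**Best answer:** Give identification and quantification their own MS2 scans. Use CID at 25% normalized energy for the sequence, then HCD at 80% on the same precursor for the reporters.

Unlike peptides, whole proteoforms hold on to their reporters at ordinary sequencing energies. With your proposed method, only around one in four cysteine-containing identifications may have six channels, although those few can give perfectly good ratios. Two scans bring that to around three in five. Your identification list will shrink by nearly a third, but your quantified list may almost double.

To estimate its length, multiply identifications by the share containing cysteine and then by the share of those with complete reporters. Quantify only entries meeting both conditions. Stepped FAIMS voltages also help considerably, and 2 m/z is a sensible isolation width.

Nobody should treat these energies as fully optimized, and the estimates mostly reflect bacterial samples. Run one injection and count how many cysteine-containing hits have all six reporters before committing the remainder.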